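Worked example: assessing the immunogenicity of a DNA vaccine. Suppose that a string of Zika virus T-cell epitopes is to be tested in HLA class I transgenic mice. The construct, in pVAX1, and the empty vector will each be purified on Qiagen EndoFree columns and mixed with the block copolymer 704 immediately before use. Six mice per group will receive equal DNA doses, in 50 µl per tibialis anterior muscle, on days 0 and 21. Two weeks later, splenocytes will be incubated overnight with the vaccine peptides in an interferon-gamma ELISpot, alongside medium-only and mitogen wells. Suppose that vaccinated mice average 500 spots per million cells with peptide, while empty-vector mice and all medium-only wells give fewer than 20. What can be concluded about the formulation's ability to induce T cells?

Each spot marks a cell that secreted interferon-gamma during the overnight incubation. Vaccinated mice give 500 spots per million splenocytes against a background below 20, a difference of more than 25-fold. That is roughly one responding cell in every 2,000, a substantial response for a DNA vaccine.

The main alternative to consider is nonspecific immune activation. Plasmid DNA stimulates innate sensors, and an intramuscular injection with a polymer can cause inflammation. Could this produce the spots without any recognition of the epitopes? If so, the empty-vector mice should respond too, since they received the same backbone, DNA dose and copolymer, with the same endotoxin-removing purification. Cells that were simply left activated by vaccination would also secrete in the medium-only wells. Neither happens, and the acute innate response would have largely subsided two weeks after the boost. Nonspecific activation cannot account for the result.

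The empty-vector wells also show that the peptides do not trigger appreciable secretion by themselves, and an overnight incubation is too short to prime and expand naive T cells. The mitogen wells provide the check that cells from both groups are able to respond. The spots therefore require both earlier exposure to the encoded epitopes and restimulation with the matching peptides, which is the defining pattern of an antigen-specific recall response. With class I epitopes, the responding cells are expected to be mainly CD8 T cells.

The construct formulated with 704 is immunogenic in these HLA class I transgenic mice. Two intramuscular doses induce a clear population of interferon-gamma-secreting T cells specific for one or more of the encoded Zika epitopes, at about 500 per million splenocytes.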